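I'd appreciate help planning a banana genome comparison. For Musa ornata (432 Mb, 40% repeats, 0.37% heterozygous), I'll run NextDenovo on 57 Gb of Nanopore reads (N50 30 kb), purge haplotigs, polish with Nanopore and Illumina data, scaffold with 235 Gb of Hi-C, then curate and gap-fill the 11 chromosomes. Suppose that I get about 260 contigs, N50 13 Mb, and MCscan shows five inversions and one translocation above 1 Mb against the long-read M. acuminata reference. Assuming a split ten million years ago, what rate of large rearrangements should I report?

Let's start with whether we can trust the count of six, because a flipped or misplaced contig would look just like a rearrangement. We have roughly 130-fold Nanopore coverage, over 500-fold Hi-C sequence coverage, and a genome with modest repeats and low heterozygosity. Chromosomes average about 39 Mb, so with a 13 Mb contig N50, much of each lies in a few large pieces. Hi-C is most likely to misorient short contigs, whereas a megabase error usually leaves an obvious break in the contact pattern that curation catches. We might lose an event near a centromere, but it is unlikely that most of the six are artefacts.

We can confirm that with the data already planned. For each breakpoint, we look for a position inside a contig, long reads spanning it and a continuous Hi-C diagonal, giving most attention to scaffold joins and filled gaps. We also check whether it coincides with a gap in the reference. Losing one event would only lower the rate by a sixth.

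Then we consider what time the count belongs to. Both species have been changing since the split, so the differences accumulated over twenty million years of branch length. Without an outgroup we cannot assign them to M. ornata, and some may be particular to the accessions sequenced. A reciprocal translocation counts once, even if it produces two displaced blocks.

So we report six divided by twenty, or about 0.3 rearrangements above 1 Mb per million years per lineage, made up of 0.25 inversions and 0.05 translocations. That equals 0.6 differences between the pair per million years of separation. The Poisson 95% interval is roughly 0.11 to 0.65 per lineage per million years, before uncertainty in the split date. We describe it as the rate detectable by gene synteny, since MCscan can miss events in gene-poor regions.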